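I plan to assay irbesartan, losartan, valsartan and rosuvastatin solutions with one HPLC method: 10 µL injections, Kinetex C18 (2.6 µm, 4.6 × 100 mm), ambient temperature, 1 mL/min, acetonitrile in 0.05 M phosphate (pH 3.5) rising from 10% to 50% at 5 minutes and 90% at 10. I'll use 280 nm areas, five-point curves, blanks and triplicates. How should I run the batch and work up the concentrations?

UV peak area is proportional to concentration within the linear range, so each drug needs its own curve. Small flow, composition or temperature drifts mainly shift retention, and their area effects, roughly a percent or two, are largely shared by standards and samples in one batch.

Equilibrate, inject a blank, and confirm peak identities, resolution and repeatability with standards. Run the five levels, then samples in triplicate, with a check standard every ten or so injections. Allow roughly eight minutes of re-equilibration between gradients, and flush out the phosphate afterwards.

Fit area against concentration, calculate (area − intercept)/slope, multiply by any dilution factor, and report the mean and standard deviation. Dilute and reinject anything above range.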